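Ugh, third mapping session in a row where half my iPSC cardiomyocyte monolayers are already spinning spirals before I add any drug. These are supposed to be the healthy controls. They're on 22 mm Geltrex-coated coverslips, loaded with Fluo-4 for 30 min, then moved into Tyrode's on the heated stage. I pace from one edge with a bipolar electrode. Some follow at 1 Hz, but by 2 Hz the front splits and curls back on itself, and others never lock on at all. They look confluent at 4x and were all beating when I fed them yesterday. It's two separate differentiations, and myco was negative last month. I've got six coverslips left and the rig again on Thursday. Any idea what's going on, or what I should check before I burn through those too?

My best bet is patchy coupling from gaps, non-myocytes or late replating, which 4x won't reveal. Unpurified cardiomyocytes replated after roughly day 20 can beat yet reconnect poorly, though that cutoff may vary by line. Cool medium and Fluo-4 overload also cause block. Before Thursday, look up your replating days, check all six at 20x and stain a used coverslip for cTnT and DAPI.

Then test two:

- Confirm 35 to 37°C at the cells, pH 7.4 and 1.8 mM calcium.
- Load 1 to 2 µM Fluo-4 for 15 to 20 minutes, and limit illumination.
- Record before pacing, since existing spirals or fast spontaneous beating prevent capture.
- Pace just above the intrinsic rate at 1.5 times threshold, increasing in 0.2 Hz steps. Immature sheets may not manage 2 Hz.

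Breaks at a fixed spot suggest structural defects, so lactate-purify and seed denser next time. If you replated late without purifying, first try days 12 to 18, mapping at least 10 days later. If Thursday's adjustments help, run the other four below their breakup rate.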